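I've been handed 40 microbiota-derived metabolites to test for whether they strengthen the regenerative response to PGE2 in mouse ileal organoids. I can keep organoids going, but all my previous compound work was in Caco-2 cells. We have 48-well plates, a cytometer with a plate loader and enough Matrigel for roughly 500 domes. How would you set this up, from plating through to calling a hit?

I'd screen at one concentration against a submaximal PGE2 dose, reading Sca1 by flow.

1. Plate about 100 fragments per 20 µL dome in 250 µL ENR. Organoids vary more than Caco-2 cells, so use one pooled suspension, kept cold and mixed.
2. Pilot PGE2 from 10 nM to 1 µM on the schedule below (40 domes) and choose a half-maximal dose. Include wells with 500 µM melatonin and their own solvent controls to check that you can detect enhancement.
3. Add metabolites the day after plating, refresh with or without PGE2 on day two and harvest on day three. YAP, which drives the Sca1+ state, fades after roughly 72 hours, so later dosing may miss metabolites that only sustain it, even though PGE2 still works. Start around 10 µM, or 0.5 to 1 mM for short-chain fatty acids, matching pH and solvent (DMSO at most 0.1%).
4. Test each metabolite with and without PGE2 in three independent runs, shuffling positions. Give each plate two vehicle, four half-maximal and two maximal PGE2 wells. That makes six plates, or 288 domes.
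5. Dissociate with TrypLE, strain, and stain for EpCAM, Sca1 and viability. Transfer to 96-well plates and aim for 5,000 live cells per well.
6. Call hits that exceed their plate's PGE2 controls by roughly 1.5-fold in at least two runs, without losing viability or cell yield. The metabolite-only wells separate enhancers from independent inducers.
7. Confirm the best four with dose curves in another mouse's line (100 domes), leaving about 70 for expansion.

Stress also raises Sca1, so check Clu and Anxa1 by qPCR and require better regrowth after replating before calling anything regenerative.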